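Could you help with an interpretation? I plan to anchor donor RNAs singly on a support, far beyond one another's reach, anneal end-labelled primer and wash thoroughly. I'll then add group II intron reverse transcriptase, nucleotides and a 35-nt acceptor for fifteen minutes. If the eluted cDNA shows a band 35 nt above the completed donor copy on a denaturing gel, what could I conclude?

You would be inferring what a molecule contains from how far it runs, which fails if the mixture can make different molecules of one size. In solution, this reaction can. The enzyme jumps onto other donors, even blocked ones, and free primer starts at template ends. There you would need sequencing to find the share of a band that contains acceptor.

Those routes need either a second donor within reach or unannealed primer. Your spacing removes the first and your wash removes the second, leaving acceptor as the available next template. You could conclude that the enzyme switched to it. Quantify as usual, dividing the switched signal by switched plus completed, unswitched signal, and leaving out primer and partial copies.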